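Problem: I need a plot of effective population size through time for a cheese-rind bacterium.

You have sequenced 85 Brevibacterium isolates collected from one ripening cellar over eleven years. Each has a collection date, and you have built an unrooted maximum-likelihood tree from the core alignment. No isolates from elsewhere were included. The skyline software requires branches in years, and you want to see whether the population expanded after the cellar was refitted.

Solution: A skyline is calculated from node dates, so build the dated tree with a program that estimates the root during the fit, such as BactDating, treedater or LSD.

The tempting shortcut is TreeTime, or rtt followed by node.dating. Both root by root-to-tip regression, which ignores shared ancestry. A misplaced root forces durations that contradict the substitution counts, and the skyline inherits those durations. Even with a correct strict clock, expect roughly 20-40% of such fits to fail diagnostics, against a few percent with joint estimation. Supplying the correct rate does not cure this.

1. Use regression only to explore temporal signal. A high R² validates neither root nor clock.
2. Multiply per-site branch lengths by alignment length, then run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`.
3. Run DiagnoDating's posterior predictive check, which simulates substitutions on the dated tree. Compare simulated and observed branch lengths by mean, variance, maximum and internal share of total length, correcting for false discovery rate.
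4. Obtain posterior trees, since point estimates give underdispersed residuals. If you have only a point estimate, multiply its durations by the rate and run BactDating briefly under a continuous strict clock, with clock and coalescent rates fixed.
5. For each branch with l substitutions, draw u uniformly between F(l−1) and F(l), where F is the Poisson cumulative distribution with mean rate × duration. Test qnorm(u) against N(0,1) by Anderson-Darling, and report the median p-value across trees.
6. If a regression-rooted tree fails at p < 0.05, refit jointly and compare roots. If failure persists, inspect extreme branches and consider rate variation, recombination, population structure or weak temporal signal.

Then compute the skyline. Passing does not prove the dates correct. The failure rates above rest on limited simulations and do not tell you how far, or which way, an expansion would shift.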